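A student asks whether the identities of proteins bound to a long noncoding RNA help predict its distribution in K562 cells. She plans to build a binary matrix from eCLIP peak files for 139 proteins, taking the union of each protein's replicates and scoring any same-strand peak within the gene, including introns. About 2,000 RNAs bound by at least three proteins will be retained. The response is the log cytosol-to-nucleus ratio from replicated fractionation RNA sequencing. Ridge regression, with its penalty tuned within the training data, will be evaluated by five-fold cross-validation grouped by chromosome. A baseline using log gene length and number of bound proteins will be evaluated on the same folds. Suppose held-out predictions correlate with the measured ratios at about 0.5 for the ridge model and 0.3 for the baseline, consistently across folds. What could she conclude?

My first thought is that taking the union of replicates admits weak peaks, and long, intron-rich genes have more room to collect them. If length also tracks nuclear retention, the matrix could predict localization without saying anything about particular proteins. But that route works through gene length and the number of proteins scored, and the baseline contains both. To explain the gap, spurious calls would have to carry substantial protein-specific information about localization beyond those two variables. Random false peaks would mostly blur the matrix and weaken prediction. Squaring the correlations gives roughly 25% of variance against 9%, and I doubt that leftover length effects could supply that much.

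Next I wonder about leakage, since overlapping or neighboring genes can share peaks. Grouping by chromosome keeps those together, and the penalty is tuned within the training data. Both models face the same folds and the advantage is consistent, so I don't see the extra predictors winning through overfitting.

I also consider what a peak represents. Detection depends on RNA abundance, and intronic peaks from splicing factors may mark unspliced, nuclear RNA. The protein count should absorb some of the abundance effect. The rest bears on why the pattern is predictive: an RNA may meet nuclear proteins because it is already nuclear. That limits a mechanistic reading, but her question is about prediction.

I think she can conclude that the identities of bound proteins, as measured by eCLIP, help predict the cytosol-to-nucleus ratio beyond gene length and number of bound proteins. The predictive power is moderate, about a quarter of the variance, and applies to K562 long noncoding RNAs bound by at least three of the assayed proteins. It does not show that those proteins cause retention or export, which would require perturbing them or their binding sites.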